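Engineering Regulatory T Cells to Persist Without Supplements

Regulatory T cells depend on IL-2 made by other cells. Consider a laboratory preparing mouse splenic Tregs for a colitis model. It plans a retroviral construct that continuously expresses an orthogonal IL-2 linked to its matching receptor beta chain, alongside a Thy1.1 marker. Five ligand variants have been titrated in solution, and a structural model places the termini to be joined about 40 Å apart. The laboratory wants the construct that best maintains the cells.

Soluble titrations cannot identify that construct. A potent ligand can leave its fusion near the starved baseline, while one tens of times weaker sustains signaling. Nor does tethering make the variants equivalent. High local concentration favors binding but says nothing about how long the receptor stays available. Early engagement followed by degradation is a possible, untested explanation.

1. Build an affinity series that includes selective variants too weak to be useful in solution. This is the decisive step. Provisionally expect a weak fusion to lead.

2. Pair every ligand with several linkers. For this gap, try 15–26 residues, using both glycine-serine and CD25-derived types. Ligands differ in linker preference, so a single linker can mislead.

3. Remove cytokine, keeping starved and IL-2-fed controls. Measure phospho-STAT5 about 15–18 hours after transduction and again around day three.

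4. Examine Thy1.1-negative cells in the same wells. Ligands that recognize the native receptor can activate neighbors despite the tether.

5. Calculate enrichment as the Thy1.1-positive fraction on withdrawal day five divided by that on day one. Select on this ratio, confirmed by Bcl-2 staining and dye dilution. One positive phospho-STAT5 reading is insufficient.

6. Investigate failures before raising affinity. A peak that fades, with Socs2 and Cish induced, suggests feedback. A signal that starts low, with transgene RNA present and those genes uninduced, suggests an upstream block. Compare surface with total fusion protein, since Thy1.1 does not measure receptor abundance.

7. Verify that the chosen cells still respond to native IL-2 and other common gamma-chain cytokines. Confine expression to Tregs, for example by Foxp3 knock-in, because the fusion can make autoreactive conventional T cells more harmful.

Support for the reversal is confined to one mouse receptor system. No optimal affinity is known, weaker is not necessarily better, and human cells require a separate screen.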